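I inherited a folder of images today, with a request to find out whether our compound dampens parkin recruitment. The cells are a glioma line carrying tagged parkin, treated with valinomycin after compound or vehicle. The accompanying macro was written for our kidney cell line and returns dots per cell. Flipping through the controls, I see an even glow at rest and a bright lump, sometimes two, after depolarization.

What would half as much recruitment look like here? Probably a fainter, smaller lump, which the macro would still score as one. It could pass my controls and miss the compound entirely.

I'll therefore settle on brightness and size before opening the treated wells. Keeping large lumps in the mask, I'll total their area per cell and calculate mean lump fluorescence over mean fluorescence in the leftover cytoplasm. I'll also tally empty cells, giving them zero area and no ratio. Before believing any decrease, I'll check cell loss and mitochondrial clustering.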